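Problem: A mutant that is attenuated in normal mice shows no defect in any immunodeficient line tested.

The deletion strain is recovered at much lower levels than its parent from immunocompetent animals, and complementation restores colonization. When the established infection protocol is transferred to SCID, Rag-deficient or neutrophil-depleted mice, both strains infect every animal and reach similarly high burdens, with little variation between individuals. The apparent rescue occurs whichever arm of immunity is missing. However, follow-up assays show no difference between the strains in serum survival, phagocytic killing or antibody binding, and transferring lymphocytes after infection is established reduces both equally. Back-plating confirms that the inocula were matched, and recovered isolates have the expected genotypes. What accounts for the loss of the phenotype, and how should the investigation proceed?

The likeliest explanation is a ceiling effect. A dose chosen for normal mice can let both strains reach maximum burden in permissive hosts, hiding a defect that is still present. Uniformly high counts, rescue by unrelated immune deficiencies and negative immune assays all argue against a specific evasion function.

1. Check that the assay itself is not saturated by rerunning samples at greater dilution.
2. Titrate parent, mutant and complemented strains at the same doses in normal mice and one background-matched deficient line. Use tenfold steps down to a dose at which some animals escape infection, with about five mice per group, and compare burdens and ID50 values. Confirm in about ten fresh mice per group at a dose where the parent infects reliably and the strains separate, and report every dose.
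3. Sample during expansion, for example on days one, three and seven, adjusted to the organism. An early deficit followed by parallel growth suggests poor establishment, while a widening gap suggests slower growth or continuing loss.
4. If the differences are small, coinfect with marked strains at 1:1 and measure the competitive index, remembering that the parent can supply a missing secreted factor.

If the defect reappears, investigate adhesion, nutrient acquisition or dissemination. Immunity could still contribute, so test whether the log10 gap between strains differs between hosts at the same dose. If the strains remain equal at limiting doses and before the plateau, the rescue is probably real. In that case, test sensitivity to conditions that inflammation creates, such as metal restriction or antimicrobial peptides.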